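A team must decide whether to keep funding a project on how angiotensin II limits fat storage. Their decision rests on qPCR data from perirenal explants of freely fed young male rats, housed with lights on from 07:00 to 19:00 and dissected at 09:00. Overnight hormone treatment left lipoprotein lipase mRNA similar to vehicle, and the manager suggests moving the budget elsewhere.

**Do these data justify stopping?**

They do not. Even fed rats can yield unresponsive fat at lights-on, probably because phospholipase C β4 is scarce. Responsiveness two hours later is unknown.

**What should precede the decision?**

Repeat with fed donors at 13:00, six hours after lights-on, splitting each rat's fat between vehicle and 1 µM hormone for 16 hours.

**How can the team verify that choice?**

Support for the window is thin, so include a 07:00 group and compare treated-minus-vehicle ΔCt between times. Stronger suppression at 13:00 would undermine the case for stopping.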